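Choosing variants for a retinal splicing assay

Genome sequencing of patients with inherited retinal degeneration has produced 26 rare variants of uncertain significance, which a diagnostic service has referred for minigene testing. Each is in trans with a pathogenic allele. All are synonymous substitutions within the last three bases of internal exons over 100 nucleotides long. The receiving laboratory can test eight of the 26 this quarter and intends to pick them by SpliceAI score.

The selection rule follows from which splicing signal a variant can touch. Removing an intron requires a donor at its start, an acceptor at its end and a branchpoint usually a few dozen bases before that acceptor.

Branchpoint motifs are loose and variable in position, and their disruption may earn a SpliceAI score of zero. It follows that no relaxed cutoff catches every case. Candidates near an intron's end therefore need separate ranking by mapped branchpoint overlap, plus a check for new acceptor dinucleotides between branchpoint and acceptor.

Here every substitution lies at the end of an exon, within the donor signal. None occupies either intronic target, so both extra searches would be empty. The plausible defect is donor weakening, which SpliceAI is well suited to predict.

The laboratory should therefore proceed as intended. Score all 26 against the retinal transcripts, review donor loss and gain, and take the top eight, breaking ties by phenotype fit. Compare variant and reference minigenes for skipping, cryptic donor use and retention, then weigh the findings with the clinical evidence.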